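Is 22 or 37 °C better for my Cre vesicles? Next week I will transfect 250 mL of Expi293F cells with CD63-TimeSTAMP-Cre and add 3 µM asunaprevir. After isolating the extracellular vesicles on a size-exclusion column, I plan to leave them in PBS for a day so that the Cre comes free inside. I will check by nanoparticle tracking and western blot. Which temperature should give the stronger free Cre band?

The asunaprevir in your culture is what will decide that band. With this fusion and these cells, vesicles produced in the drug have almost no free Cre after purification, and neither temperature releases more, even over three days. I would not bank on a second column either. Nobody has established whether some drug stays behind or the protease simply does not work in isolated vesicles.

Here is what I would do next week.

1. Transfect the 250 mL without asunaprevir, and keep it out all the way through the column. You will get free Cre as well as some uncleaved fusion.

2. Set up a few millilitres separately with 3 µM drug. Those vesicles make a good marker for the full-length band. Also transfect a small culture with Cre lacking an anchor, which should leave no detectable Cre in its vesicles.

3. Collect the medium about two days after transfection and purify as you intended. Skip the day in PBS. Drug-free vesicles do not cleave further either, so the proportion coming off the column is the proportion you have to work with.

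4. Use your tracking counts to load the same number of particles in each lane, and judge the preparation by its free Cre band. Total Cre includes material that is still anchored.

5. Run a protease protection assay. Cre in the lumen survives protease alone and is lost with protease plus detergent.

6. If these are destined for cells, run a reporter assay, since delivery by TimeSTAMP vesicles is unproven. About 50 µM chloroquine is the first thing to try after a negative result.

If you have time to reclone, swap the linker for the C1A, S155D version of the Synechocystis DnaB mini-intein. Cleavage is still partial, but you get more fusion and more free Cre into the vesicles. If next week's date is firm, use your present plasmid and grow the main culture drug-free.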